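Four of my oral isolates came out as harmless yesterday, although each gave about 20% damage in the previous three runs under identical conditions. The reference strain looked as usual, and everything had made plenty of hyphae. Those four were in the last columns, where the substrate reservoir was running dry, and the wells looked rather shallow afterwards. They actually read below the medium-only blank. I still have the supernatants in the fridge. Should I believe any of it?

Don't believe those four results. Harmless isolates should read near uninfected cells, so shallow wells below the blank almost certainly mean too little substrate.

1. Re-assay the supernatants today with ample fresh substrate, including the reference, blank, uninfected and full-lysis controls. Assuming this is LDH, activity generally keeps for a few days at 4 °C, but avoid freezing.
2. If the four return to about 20%, use the new plate throughout, since neighbouring columns may also have been short.
3. If they stay low while the controls behave, repeat the infection with checked inocula. Repeat it too if the controls have faded.

Next time, load about 20% extra substrate, check the level in every tip, and spread replicates across columns so one bad dispense can't wipe out an isolate.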